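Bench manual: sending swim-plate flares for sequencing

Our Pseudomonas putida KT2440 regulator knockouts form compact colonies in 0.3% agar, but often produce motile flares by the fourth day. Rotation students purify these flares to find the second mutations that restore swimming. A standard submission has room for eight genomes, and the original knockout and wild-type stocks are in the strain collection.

1. Always inoculate wild-type plates alongside the knockout, matching medium, temperature, light and time. Purify their edges even when they look normal, since a few days can select better spreaders from motile cells.

2. Submit two independent wild-type edge isolates, four independent flares and both original stocks. Without selected wild type, an adaptation found in every flare looks like a convincing suppressor.

3. Remove parental variants, check for large deletions and flag genes altered in both backgrounds. These probably reflect the assay, even when the substitutions differ.

4. Look for a pathway linking the knockout-specific changes. Different genes can undo the same defect, so counting hits per gene can bury the answer.

5. Sequence any doubtful recurrent gene in more wild-type edges. If a fraction f of lineages mutate it, n controls miss it with probability (1 − f)^n, which is 25% for two controls at f = 0.5.

6. Rebuild candidate and shared alleles separately and together in the original knockout, scoring before new flares arise. Evidence on how often adaptations mislead is sparse, and both alleles may contribute.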